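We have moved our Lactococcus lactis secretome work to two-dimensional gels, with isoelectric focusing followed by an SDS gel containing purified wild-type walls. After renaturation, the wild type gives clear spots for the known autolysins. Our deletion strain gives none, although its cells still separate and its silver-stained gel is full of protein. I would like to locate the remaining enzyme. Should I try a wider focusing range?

Change the embedded material first. Heavily cross-linked walls probably survive limited cutting, leaving no spot. Obtain a poorly cross-linked derivative of your own strain, confirmed by muropeptide analysis, and cast its autoclaved cells in the second dimension. Another strain's walls may be less digestible.

Prepare separate gels with untreated and acid-stripped cells, since removing wall polymers silences some hydrolases and helps others. Support for weakening comes from one enterococcal enzyme, so include identically prepared wild-type cells to see whether it helps yours. A spotless gel still cannot establish absence.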